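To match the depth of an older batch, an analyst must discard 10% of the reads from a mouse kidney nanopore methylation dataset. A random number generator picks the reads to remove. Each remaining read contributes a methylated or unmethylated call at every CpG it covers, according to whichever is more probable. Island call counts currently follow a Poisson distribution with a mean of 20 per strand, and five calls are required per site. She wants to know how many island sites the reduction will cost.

Most people would multiply the mean by 0.9 and read off the Poisson tail, and here that is correct. The shortcut fails when calls are removed for low confidence, because difficult sites can then lose nearly everything. In this dataset, a random number generator decides what goes, without regard to sequence or methylation.

Each of a site's N calls therefore survives independently with probability 0.9, so the retained count is V ~ Binomial(N, 0.9). Averaging over N ~ Poisson(20) gives the generating function

E[s^V] = exp(20 × (0.1 + 0.9s − 1)) = exp(18(s − 1)).

This describes a Poisson distribution with mean 18. It follows that

P(V < 5) = exp(−18) × (1 + 18 + 18²/2 + 18³/6 + 18⁴/24),

which is about 0.008%. The same formula at mean 20 gives about 0.002%, so the reduction costs fewer than one island site in ten thousand. She can downsample as planned and use the thinned distribution for her power calculation.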